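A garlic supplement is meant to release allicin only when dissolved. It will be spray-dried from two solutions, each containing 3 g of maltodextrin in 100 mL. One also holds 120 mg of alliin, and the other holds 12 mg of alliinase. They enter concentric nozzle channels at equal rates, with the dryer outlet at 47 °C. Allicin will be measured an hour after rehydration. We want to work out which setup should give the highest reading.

The reading requires surviving enzyme and unspent alliin. Mild drying in maltodextrin preserves nearly all activity, so sheltering the enzyme gains little, and premature conversion governs yield.

If squared droplet diameter shrinks at rate κ, a solute with diffusivity D has Pe = κ/(8D). Bulky alliinase has high Pe and collects at the early-solidifying surface. Alliin has low Pe and diffuses into the wet core, reacting with any enzyme there.

Therefore, feed alliin inside and alliinase outside, or expect to lose over a fifth. This mechanism is inferred, so check by assaying both arrangements.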